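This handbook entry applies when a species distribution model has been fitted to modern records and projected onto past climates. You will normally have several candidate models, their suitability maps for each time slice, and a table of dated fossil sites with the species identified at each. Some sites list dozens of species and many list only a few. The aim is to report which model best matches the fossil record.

The usual approach drops species-poor sites in the hope of sharper discrimination, overlooking that the remaining sites, absences included, may be concentrated in predicted-suitable areas. Specificity, the true skill statistic (TSS) and AUC can then fall as sensitivity and precision rise. Use filtering to test the stability of rankings.

1. Fix thresholds on modern data and keep test fossils out of training, for independence. Enter records in all overlapping time slices, because dates are uncertain.
2. Compare how often poor and rich sites are predicted suitable, within presences and within absences, because the pattern is not established generally. If rich absences are more often suitable, specificity will drop.
3. Score everything, then increase minimum richness singly to five or ten, stopping before either class becomes scarce. Log counts and prevalence, since rising prevalence inflates precision, F2 and Sørensen.
4. Rank models at each cutoff, favouring sensitivity, F2 and Sørensen because absences remain uncertain. Report whether the order holds.
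5. Inspect modern fit, fossil TSS and AUC, and an everywhere-present baseline, because the favoured scores can reward overprediction.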